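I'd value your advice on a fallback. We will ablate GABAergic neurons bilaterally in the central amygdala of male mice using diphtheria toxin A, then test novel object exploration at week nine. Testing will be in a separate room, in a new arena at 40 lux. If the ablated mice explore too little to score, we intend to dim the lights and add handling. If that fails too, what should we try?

Your remedies treat inactivity as nervousness, yet it would follow a permanent loss of inhibitory neurons. Over time, circuits that lack inhibition can become epileptic. Their owner may then stop exploring because it is seizing or recovering, however gentle the conditions.

In your mice, the posterior basolateral amygdala will have gone nine weeks with reduced feedback inhibition. You could keep softening the test, and finally report stubborn anxiety or poor curiosity in animals that were postictal.

This ablation can produce epilepsy within one to two months, probably through disinhibition, and moving to new surroundings appears to trigger seizures. I would look for them from the outset. Have someone blind to group score the footage, including transfers, on the modified Racine scale, and check for unexplained deaths. Video misses subtle attacks, so also record synchronized EEG in both groups for several home-cage days and throughout the move and test. Match immobile bouts to the trace, and analyze exploration with and without seizures and recovery periods. A difference that survives could still be due to chronic epilepsy. If your aim is these neurons' normal function, try acute reversible inhibition next, again with EEG during the test, because it isn't established as seizure-free either.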